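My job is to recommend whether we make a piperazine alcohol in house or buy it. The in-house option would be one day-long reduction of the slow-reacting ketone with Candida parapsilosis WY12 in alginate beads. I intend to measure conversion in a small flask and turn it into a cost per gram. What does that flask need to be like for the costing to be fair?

A quick test with standard calcium beads would overprice our route. On slow piperazine ketones, this strain converts about 10–30 percentage points more per day-long run in fresh zinc beads, which could reverse my recommendation. An easy stand-in ketone would conceal that gap.

I will therefore gel the cells in chilled 2% w/v zinc chloride, cure for 12 hours, wash with Tris and run the actual ketone for 24 hours at 30 °C. Short bead life is irrelevant for one batch. I will base the costing on that conversion, with zinc disposal included.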